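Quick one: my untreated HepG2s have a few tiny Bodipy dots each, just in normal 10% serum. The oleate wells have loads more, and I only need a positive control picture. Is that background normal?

Yes, that's normal. HepG2 cells make and store triglyceride readily, and 10% serum supplies enough lipid for a few small droplets per cell. With the oleate wells clearly higher, you have your positive control.

Set the exposure on the oleate well so the brightest droplets aren't saturated, then take the untreated picture with identical acquisition and display settings. Choose flat areas at similar density, since HepG2 clumps blur the droplets together, and include a nuclear stain if you have one so the untreated panel visibly contains cells.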